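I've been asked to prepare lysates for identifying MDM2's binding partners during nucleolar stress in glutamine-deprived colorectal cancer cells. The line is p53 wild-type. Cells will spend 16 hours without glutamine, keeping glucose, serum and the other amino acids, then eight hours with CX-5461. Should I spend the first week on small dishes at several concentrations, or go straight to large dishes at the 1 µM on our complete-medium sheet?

The obvious fear is that starvation will stop synthesis of uL5 and uL18, the ribosomal proteins that bind MDM2, but that continues when only glutamine is removed.

What bothers me is the inherited number. A test adjusted for strong responders can leave weaker ones at baseline, so that a difference of degree passes for absence. I remember the standard Notch reporter in the fly gut, which marks strongly signalling cells and misses real, weaker activity in the stem cells beside them.

Fed cultures are my strong responders. If the deprived ones need more drug, I'll be making large amounts of essentially unstressed lysate, and might report that ribosomal proteins can't engage MDM2 without glutamine. Unlike the fly workers, I couldn't fix that with better detection.

So, small dishes first. Without glutamine, 1 µM can leave both pre-rRNA and p53 near vehicle levels, and about 10 µM can bring both responses back. The reason is unresolved and the evidence for rescue is narrow, so I need our own figure. I'll run vehicle, 1, 3 and 10 µM with and without 4 mM glutamine, measuring both readouts against each medium's vehicle. I'll add γH2AX, since the drug also targets topoisomerase II. I'll scale up at the lowest dose that lowers pre-rRNA and raises p53 in the deprived medium.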